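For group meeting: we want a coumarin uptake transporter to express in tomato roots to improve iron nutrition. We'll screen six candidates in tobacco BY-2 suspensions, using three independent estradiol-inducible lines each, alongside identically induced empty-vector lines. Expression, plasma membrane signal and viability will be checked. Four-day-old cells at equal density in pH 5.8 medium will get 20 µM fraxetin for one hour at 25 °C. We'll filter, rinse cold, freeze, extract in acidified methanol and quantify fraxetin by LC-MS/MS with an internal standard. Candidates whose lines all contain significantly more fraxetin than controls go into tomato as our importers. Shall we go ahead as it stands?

Our selection rule assumes that a cell importing more fraxetin will contain more fraxetin an hour later, so we should follow the molecule through that hour. Estradiol effects and insertion differences are reasonably covered by induced empty-vector controls and three independent lines. Fraxetin is a catechol that can oxidise or bind iron in the medium, but pH 5.8 slows autoxidation, and all lines face the same losses. Cold rinsing and those controls should also account for most material stuck to walls.

Passive entry deserves more thought, since fraxetin is largely neutral at this pH. It will raise the background and could narrow the difference by one hour, although an effective importer might still add measurable flux on top.

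The harder issue is what happens inside. Tobacco cells readily glucosylate hydroxycoumarins, as they do when storing their own scopoletin as scopolin. Incoming fraxetin is likely to become fraxin or related glycosides and move into the vacuole. Ordinary extraction in acidified methanol will not reliably cleave those, and our fraxetin measurement will not count them. If conjugation keeps pace with entry, a real importer could bring in several times more substrate while its free pool stays near the control level. Neither the internal standard nor our expression and localisation checks would reveal that, and all three lines would agree on the same false negative. We cannot know the conversion rate beforehand, but an hour at 25 °C in growing cells makes this a substantial risk.

We should change the readout before screening, and choose candidates on total fraxetin, free plus conjugated, measured after β-glucosidase treatment of the dried, rebuffered extracts. A fraxin spike should confirm that hydrolysis and recovery work. One short time course in empty-vector cells, from zero to sixty minutes with and without hydrolysis, will show the extent of conjugation and let us sample while the total is still rising. We can be fairly sure this gives a sounder basis for committing to tomato transformation.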